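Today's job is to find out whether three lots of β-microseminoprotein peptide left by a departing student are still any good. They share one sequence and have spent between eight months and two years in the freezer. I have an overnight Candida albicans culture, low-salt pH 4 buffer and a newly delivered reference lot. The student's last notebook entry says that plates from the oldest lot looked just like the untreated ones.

Crowded plates wouldn't prove a lot is dead. Stored peptide can be silenced, probably by bound trace calcium, even in this acidic buffer. I'll therefore test each lot at 25 µM both alone and premixed with 25 µM EDTA, treating the reference likewise. Peptide alone gets scored against buffer, and the mixture against EDTA alone, since chelators can inhibit yeast. Anything rescued stays, labeled as needing EDTA. I'll discard only lots that keep failing, even with doubled EDTA, while the reference kills and the matching EDTA controls grow normally.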